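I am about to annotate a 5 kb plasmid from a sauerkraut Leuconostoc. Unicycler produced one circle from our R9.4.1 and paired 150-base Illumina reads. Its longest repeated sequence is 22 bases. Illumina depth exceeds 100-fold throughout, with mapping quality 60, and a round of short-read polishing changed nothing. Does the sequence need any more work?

Go ahead and annotate it. Running medaka before short-read polishing pays off when an assembly has errors that short reads cannot reach, as is likely in a chromosome's long repeats. Your longest repeat is only 22 bases, so the Illumina reads span it easily and map uniquely around the whole circle. Medaka would have no hidden sites to repair and could introduce homopolymer indels that you would then have to remove. Make the usual check of the read pileup, including the point where the circle joins, and keep your current sequence.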